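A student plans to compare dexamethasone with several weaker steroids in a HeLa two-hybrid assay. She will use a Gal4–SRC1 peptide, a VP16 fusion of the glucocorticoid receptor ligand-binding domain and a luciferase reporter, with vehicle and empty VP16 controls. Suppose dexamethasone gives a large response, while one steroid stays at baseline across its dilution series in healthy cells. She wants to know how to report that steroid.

**1. When can an absent partner make such a negative misleading?**

It happens with FXR's ligand-binding domain in HeLa cells, where weaker bile acids can look inactive until RXR is cotransfected, although Gal4 supplies DNA binding. Receptors that partner with RXR therefore merit testing with and without it.

**2. Does her receptor call for that test?**

No. The glucocorticoid receptor does not use RXR as its partner.

**3. What should she conclude?**

She should accept the ordinary reading and report no detectable SRC1 peptide recruitment over the concentrations tested.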